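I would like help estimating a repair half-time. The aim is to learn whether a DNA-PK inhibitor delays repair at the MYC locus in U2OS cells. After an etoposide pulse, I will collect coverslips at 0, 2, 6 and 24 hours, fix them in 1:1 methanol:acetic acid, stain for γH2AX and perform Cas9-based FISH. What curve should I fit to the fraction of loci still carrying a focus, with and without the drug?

Change the preparation before choosing a curve. Acid before antibodies strips away most γH2AX signal, probably through histone loss, and hits mild damage hardest, so lingering damage can pass for completed repair. Use methanol fixation, both antibody incubations, and then acid. The label survives without crosslinking and counts stay mostly intact, although damaged nuclei lose contrast and colocalization. Experience varies between labs, so first benchmark both sequences against methanol alone with your antibody. Then prepare every coverslip with staining first, and fit an exponential decay to a baseline for each arm.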